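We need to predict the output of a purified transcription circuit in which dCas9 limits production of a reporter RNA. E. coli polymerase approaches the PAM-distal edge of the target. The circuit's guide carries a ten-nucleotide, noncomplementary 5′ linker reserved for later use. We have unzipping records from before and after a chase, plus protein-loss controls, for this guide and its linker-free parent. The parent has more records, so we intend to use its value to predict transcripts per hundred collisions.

Use the linker guide's own records. Polymerase rezips the bubble from the guide's 5′ end, where an unpaired tail probably helps peeling begin. The parent should therefore underpredict output. Only extensions that bridge to the displaced strand are known to strengthen the block.

Let the starting fractions be B (both proteins), A (polymerase only), C (dCas9 only) and N (neither). Let r and d be the spontaneous loss probabilities of polymerase and dCas9, with d specific to each guide.

If a fraction c of polymerases resumes, those remaining over 60 base pairs upstream make up U = (A + B)(1 − r)(1 − c). Thus c = 1 − U/[(A + B)(1 − r)].

A polymerase moves on or falls off with probability q = c(1 − r) + r.

The fraction F that ends bare or with polymerase downstream includes N + Aq + Cd + Bqd without any collision. True collisions make up Bc(1 − r)(1 − d). Read-through is therefore:

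T = (F − N − Aq − Cd − Bqd)/[Bc(1 − r)(1 − d)]

Predict about 100T transcripts under matching chase and GreB conditions. Tail effects are thinly documented, so confirm the prediction by bulk run-off.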